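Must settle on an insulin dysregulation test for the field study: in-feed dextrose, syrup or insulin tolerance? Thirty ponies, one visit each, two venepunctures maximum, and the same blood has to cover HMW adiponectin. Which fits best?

I'd use the oral sugar test with syrup. It captures the post-meal insulin response most relevant to laminitis, fits two venepunctures, and doesn't depend on unfamiliar ponies finishing a meal.

Have owners withhold feed for three to six hours, keeping the fast and morning start consistent. Take a baseline sample, syringe in Karo Light corn syrup at 0.45 mL/kg, and bleed again at 60 minutes. That dose is more sensitive than the older 0.15 mL/kg. Measure insulin and glucose in both samples, and HMW adiponectin at baseline only, since in-feed dextrose can raise it within two hours and it's uncertain whether syrup does too. A 10 mL serum tube and a small fluoride tube each time is plenty. Separate within a few hours, transport chilled, and store at -80°C, with separate adiponectin aliquots.

Post-syrup insulin above roughly 65 µIU/mL is a common threshold, but confirm it for your assay and analyse insulin as a continuous variable too.

In-feed dextrose (0.75 to 1 g/kg, bleeding at 0 and 120 minutes) is better if you can't get the syrup or need to match earlier dextrose data. Choose insulin tolerance only if tissue insulin resistance is your main question, since it misses some hyperinsulinaemic ponies and hypoglycaemia could force extra needles.

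Bring several 60 mL dosing syringes, as a 250 kg pony needs about 113 mL, and fill an EDTA tube at baseline for ACTH in older ponies.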